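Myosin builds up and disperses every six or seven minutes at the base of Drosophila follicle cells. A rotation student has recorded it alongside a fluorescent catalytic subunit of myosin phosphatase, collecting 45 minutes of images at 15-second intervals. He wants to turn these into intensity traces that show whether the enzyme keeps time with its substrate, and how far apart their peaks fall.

Start with a nearly fixed amount of phosphatase in the basal plane. During a pulse, a patch with area fraction p brightens by A. If the remaining surface supplies this evenly, conservation requires it to dim by Ap/(1 − p).

A region of area fraction f that contains the patch also contains depleted area f − p. Its mean changes by

[Ap − (f − p)Ap/(1 − p)]/f = Ap(1 − f)/[f(1 − p)].

This equals A when f = p and vanishes when f = 1. For a quarter-cell patch, a three-quarter-cell region keeps only one ninth. The measurement therefore belongs inside the patch.

He should register each cell, average myosin over time, and place a small square within the brightest medial patch's half-maximum contour. It must stay fixed, since chasing bright pixels can manufacture correlations. After correcting bleaching and normalizing, he should compare square and whole-cell traces. Redistribution predicts oscillation only in the square.

The first local autocorrelation peak beyond zero gives the period. The maximum of corr[myosin(t), phosphatase(t + τ)] gives the delay, positive when phosphatase follows. This idealized argument sets no optimal size, so he should find the smallest square with a stable delay.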